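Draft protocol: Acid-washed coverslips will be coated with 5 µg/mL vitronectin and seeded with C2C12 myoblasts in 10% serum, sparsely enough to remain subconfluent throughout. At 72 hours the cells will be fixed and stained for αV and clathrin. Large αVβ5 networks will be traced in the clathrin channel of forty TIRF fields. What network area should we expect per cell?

Comments: Unwanted differentiation is the standard worry with C2C12, but subconfluent cells in 10% serum should remain myoblasts.

The draft lets two associations stand in for observations: what the receptor binds decides the surface, and what accompanies it decides the outline. A binding partner need not bring rapid assembly, and a companion protein need not fill the structure. Where they don't, the measurement comes too early and covers too little.

Expect an area close to zero. Vitronectin supports small reticular adhesions at around four days and large networks at around ten. Even then, tracing clathrin would omit something like 80% of the network, although that figure is rough. You would be reporting plaque area under the wrong name. Fibrillar collagen I brings networks within one to three days, by an unknown mechanism, so revise as follows.

1. On ice, combine eight volumes of rat-tail collagen I (3–4 mg/mL) with one of 10× DMEM and one of 10× reconstitution buffer, giving 26 mM bicarbonate, 20 mM HEPES and pH 7.4.
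2. Spread very thinly on cold coverslips, leave on ice for 5 minutes, and polymerize for 30 minutes at 37 °C in 5% CO₂.
3. Sample both coatings at 24, 48 and 72 hours initially, as collagen's lead hasn't been quantified.
4. Add a stonin1 stain, and trace networks from αV and stonin1 together.
5. Report the clathrin-positive fraction of that area separately.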